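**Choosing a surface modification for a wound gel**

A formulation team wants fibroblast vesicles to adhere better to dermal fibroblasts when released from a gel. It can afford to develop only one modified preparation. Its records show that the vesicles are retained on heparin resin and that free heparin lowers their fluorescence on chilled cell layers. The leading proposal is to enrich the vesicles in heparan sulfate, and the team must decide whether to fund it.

Both supporting observations involve heparin, which is more sulfated and less selective than native heparan sulfate (HS). Neither shows that HS is adhesive. In fibroblast pairings it can be a barrier, and removing it from vesicles or cells can roughly double attachment or more. Enrichment might therefore worsen the product.

Before committing funds, digest labeled vesicles overnight at room temperature with heparinases I and III at 0.6 and 0.3 milliunits/mL. Repurify digested and mock batches by size exclusion, verify HS loss by ELISA, confirm unchanged size and brightness, and equalize counts. Bind them to cells for an hour at 4°C, then wash, fix, and image.

Choose detector gain using digested material, keeping the response linear to five times control. Otherwise, saturation could conceal the better preparation. Summarize fluorescence per nucleus over independent pairs as exp(mean(ln(digested/mock))).

A reproducible increase favors developing depleted vesicles, while a decrease keeps enrichment in contention. Published findings conflict, so let the team's own cells decide, and assess uptake separately.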